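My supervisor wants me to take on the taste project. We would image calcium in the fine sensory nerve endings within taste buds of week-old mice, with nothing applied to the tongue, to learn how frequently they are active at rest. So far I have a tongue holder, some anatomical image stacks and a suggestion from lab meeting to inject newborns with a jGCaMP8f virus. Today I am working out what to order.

These endings are tiny, so my first concern is getting enough sensor into them. If they are dim, noise will swallow small events and I will wrongly call them silent. Neonatal viral jGCaMP8f can undercount roughly tenfold relative to transgenic GCaMP6 in cochlear endings, probably for that reason, though the evidence is slim and may not transfer to the tongue. I will order a GCaMP6 transgenic, confirm that its taste endings are bright in life, and take my baseline there. Any virus must match that reference under identical recording conditions before I trust its rates.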